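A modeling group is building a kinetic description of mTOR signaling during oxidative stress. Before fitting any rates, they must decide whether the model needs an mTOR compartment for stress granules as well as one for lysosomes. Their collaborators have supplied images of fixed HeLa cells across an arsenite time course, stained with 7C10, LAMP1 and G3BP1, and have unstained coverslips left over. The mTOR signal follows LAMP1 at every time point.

Staining reflects local abundance multiplied by the antibody's detection efficiency there. Since 7C10 detects lysosomal mTOR but can miss granule mTOR, dark granules cannot justify deleting that compartment. Each pool therefore needs its own antibody. Pair 7C10 with LAMP1 and sc-1549-R with G3BP1, on parallel coverslips because both are rabbit. Divide each marker region's mean signal by that of nearby cytoplasm. Include the granule compartment if its enrichment depends on mTOR in a knockdown, a necessary check because selectivity evidence is qualitative. The efficiencies remain unknown, so these ratios cannot supply pool sizes.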